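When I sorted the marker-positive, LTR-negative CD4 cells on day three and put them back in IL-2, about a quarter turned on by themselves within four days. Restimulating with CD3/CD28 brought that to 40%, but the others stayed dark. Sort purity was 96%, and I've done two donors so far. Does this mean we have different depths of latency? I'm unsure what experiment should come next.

It might, but these data don't show that yet. Day three is early, so the spontaneous quarter may simply be slow to express after integration. A 4% impurity is unlikely to explain it all. The dark cells could be deeply silenced, carry defective or unintegrated vector, or have missed activation by chance.

Check your map too, since a marker cassette between the tat/rev coding exons can deplete Tat and Rev and mimic deep latency. That doesn't always happen, so if yours sits there, compare spliced tat/rev RNA with the parent construct's after transfection. If it's much lower, use a reporter with the cassette downstream of the second exons.

I'd next ask whether the dark cells respond to a second stimulation:

1. Sort at both day three and day seven, keeping LTR-positive and untransduced controls. Less spontaneous activation after the later sort favors delayed expression.
2. Split the negatives into IL-2 alone, CD3/CD28, and PMA (10 ng/mL) with ionomycin (0.5 µM). Read at 24 and 48 hours with viability, counts and CD69 or CD25. The matched IL-2 arm matters, because some of your rise to 40% may have happened anyway.
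3. Re-sort the marker-positive cells that stay dark after CD3/CD28, rest them for five to seven days, and repeat those treatments.
4. Save some for Alu-PCR and reporter sequencing to check integration and integrity.

A similar response in each round favors chance activation. A falling response, with intact proviruses that stronger stimulation can still induce, supports different depths, provided the reporter design isn't limiting Tat. Loss of the marker suggests unintegrated vector or carried-over protein, which a raltegravir control at transduction will help reveal, or silencing of both promoters. Add another two donors once the timing is settled.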